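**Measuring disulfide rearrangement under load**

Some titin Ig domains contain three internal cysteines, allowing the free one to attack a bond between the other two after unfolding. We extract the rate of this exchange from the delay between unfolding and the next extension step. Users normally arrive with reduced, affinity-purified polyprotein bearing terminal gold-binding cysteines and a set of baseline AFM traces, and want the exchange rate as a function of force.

1. Transfer the protein into buffer lacking reductants and chelators, so that added copper stays available.
2. Form the starting bond overnight using 0.3% hydrogen peroxide and 1 mM CuCl₂. This step matters most. Without the metal, enclosed cysteines can remain mainly reduced for several days, leaving few exchanges to time.
3. Run that reaction both in the cold room and on the bench, because some folds may need warmth.
4. Chill on ice and add 20 mM TCEP for 30–60 minutes. It reaches the oxidized anchors but spares deeply buried bonds.
5. Remove the reagents by size exclusion in 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA, since residual TCEP would compete with exchange.
6. Pull firmly and long enough to open every domain. Divide the number of 6 and 10 nm steps by that number plus the 26 nm count to obtain conversion, and compare with baseline.
7. Check intact mass and aggregation, as this chemistry can harm side chains and has been tried on few constructs.
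8. Time the delayed steps near 4 or 17 nm at each force. They report exchange, so never count them as domains.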